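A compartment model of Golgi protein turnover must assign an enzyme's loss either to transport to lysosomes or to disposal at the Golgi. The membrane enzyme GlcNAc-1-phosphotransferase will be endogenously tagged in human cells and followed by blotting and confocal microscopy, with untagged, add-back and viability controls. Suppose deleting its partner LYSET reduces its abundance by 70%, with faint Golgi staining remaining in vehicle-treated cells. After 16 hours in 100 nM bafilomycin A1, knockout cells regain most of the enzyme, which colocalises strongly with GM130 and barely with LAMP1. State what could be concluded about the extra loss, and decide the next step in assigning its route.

Endogenous tagging avoids overexpression artefacts, and the untagged, add-back and viability controls address background signal, unrelated mutations and drug toxicity. Provided they behave, the 70% reduction can be attributed to LYSET deletion, and the recovery indicates that much of the extra loss depends on something bafilomycin inhibits.

Bafilomycin is often treated as equivalent to blocking lysosomal digestion, but its target, the V-ATPase, also acidifies endosomes and the Golgi. Sixteen hours at 100 nM can therefore alter Golgi sorting and onward transport as well as lysosomal proteolysis. Where the enzyme accumulates under the drug need not be where it would otherwise be destroyed.

If the enzyme normally travels to lysosomes in the knockout and only digestion were blocked, it should accumulate with LAMP1. Its appearance with GM130 argues against that simple picture. Yet the same lysosomal route would give Golgi accumulation if the drug prevented departure or favoured retrieval. Disposal at the Golgi by a pH-sensitive process would give it too. The faint Golgi staining in vehicle cannot separate these explanations, because enzyme rapidly digested after reaching lysosomes would also be visible only at its starting point. Better colocalisation measurements under bafilomycin would leave the same ambiguity.

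Separating the routes requires preserving whatever reaches lysosomes while leaving pH gradients intact. Leupeptin, E-64d and pepstatin A together inhibit major lysosomal proteases without directly neutralising the Golgi. Because LYSET loss already disrupts delivery of many hydrolases, their effectiveness in wild-type cells cannot simply be assumed to carry over, so accumulation of a known lysosomal substrate should be confirmed in the knockout itself.

For now, the model should record the extra loss as bafilomycin-sensitive, with its route unassigned. The next step is to repeat the blotting and imaging with those protease inhibitors in place of bafilomycin. Substantial recovery in LAMP1 compartments, beyond that in add-back cells, would justify assigning the loss to lysosomal transport. No recovery despite effective inhibition would favour a nonlysosomal route, although disposal at the Golgi would remain provisional until shown directly.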